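A microbial ecologist naturally trusts a genus assignment when several tree-building methods support it. Yet closely related freshwater bacteria differ by few bases, and small errors in the reference alignment can misplace them. Every method is handed that alignment, so changing methods cannot expose the mistake.

Hospital laboratories meet something similar when a flagged blood culture looks empty under two different stains and then grows yeast. Sparse or clumped cells are possibly missing from the drops examined. In both settings, the second opinion inherits the weakness of the first.

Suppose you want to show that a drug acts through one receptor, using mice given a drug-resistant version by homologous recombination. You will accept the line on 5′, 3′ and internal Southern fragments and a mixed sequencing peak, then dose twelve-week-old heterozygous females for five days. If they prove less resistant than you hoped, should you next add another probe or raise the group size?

We would start with neither. Your checks all inspect one small region, as the trees all use one alignment and the stains each sample a tiny drop, so they can be wrong together. Targeting can leave a tandem duplication that outspans the fragments and retains a normal copy. Its signal hides behind that of the untargeted chromosome. Extra drug-sensitive receptor could then weaken resistance, and you might dismiss the true target.

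Unlike a missed yeast, this won't reveal itself if you wait, and another nearby probe adds little. Your results would not yet establish replacement, so send us carrier and wild-type DNA for digital PCR. Two copies at 1:1 support a clean allele, while three, at two normal to one mutant, indicate a retained copy. Alternatively, breed homozygotes and confirm that they lack the normal sequence before dosing more animals.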